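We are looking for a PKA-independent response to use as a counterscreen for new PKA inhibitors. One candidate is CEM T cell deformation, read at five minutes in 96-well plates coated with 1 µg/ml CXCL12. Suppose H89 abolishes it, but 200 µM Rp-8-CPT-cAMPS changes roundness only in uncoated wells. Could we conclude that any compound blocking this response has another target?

Best answer: Your inference rests on a negative result from a blocker that can be surmounted by the enzyme's own activator. Wherever stimulation increases that activator, such a blocker may control resting activity yet let the evoked burst through. A surviving response then says little about whether the enzyme is needed.

The effect in uncoated wells would suggest that your antagonist gets into cells. In coated wells it probably loses out to cAMP, since CXCL12 triggers a fast, partly calcium-dependent cAMP rise in this line even though its receptor couples to Gi. Your counterscreen could end up rejecting the best PKA inhibitors for doing their job.

So you couldn't draw that conclusion. The antagonist misses deformation at 1 µg/ml but reduces it at 0.3 µg/ml, and you should try that reduction before treating H89's block as nonspecific. Use 200 µM for 30 minutes throughout, with a separate unstimulated baseline for every treatment. Also try cell-permeant Ht31 (20 µM, one hour) against its inactive control. It dislodges anchored PKA regardless of cAMP and prevents deformation at the full dose. If both reagents inhibit, choose another counterscreen. Call this response PKA-independent only if it persists while a biosensor shows that PKA is suppressed.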